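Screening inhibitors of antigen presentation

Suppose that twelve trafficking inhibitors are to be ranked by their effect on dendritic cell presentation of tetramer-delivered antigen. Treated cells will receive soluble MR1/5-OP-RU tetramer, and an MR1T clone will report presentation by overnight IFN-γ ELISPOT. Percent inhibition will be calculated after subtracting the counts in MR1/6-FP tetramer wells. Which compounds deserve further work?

Settle the tetramer dose before screening. A saturating dose is tempting, but MR1/6-FP, though inactive when plate-bound, can induce IFN-γ when supplied to dendritic cells at high concentrations. Subtracting those counts could distort percent inhibition. The effect is known only qualitatively, for a single clone, so test your own clone and dendritic cells together. Dilute both tetramers in parallel from the highest intended dose, alongside reagent-free wells. Dilution is not certain to quiet a raised control. Screen at a matched dose where the agonist demonstrably stimulates and MR1/6-FP remains at background.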